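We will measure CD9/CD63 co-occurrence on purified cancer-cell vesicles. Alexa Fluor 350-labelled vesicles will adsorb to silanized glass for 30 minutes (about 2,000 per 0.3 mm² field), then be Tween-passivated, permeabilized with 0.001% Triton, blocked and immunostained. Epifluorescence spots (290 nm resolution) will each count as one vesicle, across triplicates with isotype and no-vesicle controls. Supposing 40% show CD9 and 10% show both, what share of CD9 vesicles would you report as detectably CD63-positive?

The calculation depends on each spot being one vesicle, since an unresolved CD9 vesicle and CD63 vesicle would look like a single double-positive. A field of 0.3 mm² is 300,000 µm², so 2,000 vesicles give about 0.0067 per µm². A circle of radius 290 nm covers about 0.26 µm². With random adsorption, the chance that a vesicle has an unresolved neighbour is therefore roughly 0.2%, or about two pairs per field, and only some pairs would combine the two markers. Against 200 double-positive spots per field, this is negligible. Even doubling the effective resolution distance would leave the chance below 1%.

Vesicles that were already stuck together in suspension would escape that calculation. However, explaining the result this way would require at least one spot in ten to be a cluster containing separate CD9 and CD63 vesicles, with more clusters carrying other combinations. That would be substantial aggregation, which should appear as unusually bright Alexa Fluor 350 spots, and nothing described suggests it.

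A vesicle with very few CD63 molecules could also fall below the staining threshold. This limits claims about true absence, but the question concerns detectable CD63, and the isotype and no-vesicle controls establish the background against which detection is judged.

Taking the 40% to include the double-positives, the share to report is 10/40, so about 25% of CD9-positive vesicles are detectably CD63-positive. In a typical field, that is about 200 of 800 CD9 vesicles, and no correction for chance overlap is needed.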